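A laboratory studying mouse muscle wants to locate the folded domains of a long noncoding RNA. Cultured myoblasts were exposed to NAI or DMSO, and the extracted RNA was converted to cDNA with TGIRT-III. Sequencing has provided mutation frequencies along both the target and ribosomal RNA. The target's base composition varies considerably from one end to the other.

A mutation requires an adduct to form and then be misread. Approximately, then, treated rate − control rate = modification probability × conversion probability. Pairing lowers the first factor, but base identity can affect either. With NAI and TGIRT-III, their product can be smallest for adenine, usually a strong SHAPE responder. It follows that weak adenines alone cannot identify a folded domain. The evidence is narrow and the responsible factor is unknown, so expect the deficit provisionally. Test it by comparing bases at accessible, unpaired ribosomal positions, and recheck each domain without adenines.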